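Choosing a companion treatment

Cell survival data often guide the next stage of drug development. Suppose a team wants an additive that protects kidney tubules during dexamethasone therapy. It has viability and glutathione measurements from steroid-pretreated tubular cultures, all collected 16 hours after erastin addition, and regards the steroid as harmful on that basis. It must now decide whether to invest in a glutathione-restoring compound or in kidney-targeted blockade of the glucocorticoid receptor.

That choice depends on whether the harm lasts. Dexamethasone can worsen survival at 16 hours yet improve it at 24, apparently because receptor-dependent ferritin induction and scarcer labile iron outweigh glutathione loss. Receptor blockade could therefore remove a benefit. Before choosing, follow erastin-treated cultures until most controls die, calculating steroid-to-vehicle viability ratios at each time and measuring ferritin and iron beside glutathione. A shift from below 1 to above 1, backed by a treatment-by-time interaction, argues against blockade. The pattern comes from one cell line and does not establish benefit in patients.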